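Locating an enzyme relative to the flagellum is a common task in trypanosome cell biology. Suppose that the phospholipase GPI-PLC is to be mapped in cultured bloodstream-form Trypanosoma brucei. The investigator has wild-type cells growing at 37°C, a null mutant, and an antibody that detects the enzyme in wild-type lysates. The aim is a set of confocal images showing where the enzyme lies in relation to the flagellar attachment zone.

Success depends chiefly on cooling the cells before fixation. Formaldehyde at 37°C can abolish GPI-PLC staining, probably by cross-linking the variant surface glycoprotein (VSG) coat over it. Triton cannot reopen this barrier, and VSG and tubulin controls still look normal.

Dilute the culture immediately in five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). The glucose guards against coat shedding. Centrifuge at 4°C, wash cold, and resuspend gently in the same buffer. Add an equal volume of ice-cold 6% paraformaldehyde and hold for 10 minutes at 0°C. After two cold washes, attach the cells to poly-lysine. Blocking (one hour in 5% BSA with 0.1 M methylamine) and staining may proceed at room temperature.

The expected pattern is a patchy line along the flagellum, beside the attachment zone, which should be absent from the null mutant. A fluorescent fusion, which needs no antibody access, provides a check that chilling has not moved the enzyme. Because the temperature effect is known only qualitatively, test each new antibody at both temperatures.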